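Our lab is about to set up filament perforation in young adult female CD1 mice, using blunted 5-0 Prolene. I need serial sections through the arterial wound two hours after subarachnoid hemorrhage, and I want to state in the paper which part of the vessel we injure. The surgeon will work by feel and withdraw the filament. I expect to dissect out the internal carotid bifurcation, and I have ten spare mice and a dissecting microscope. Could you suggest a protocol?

The most important change is to keep the whole intracranial internal carotid. The filament can pierce its proximal part before reaching the bifurcation, or exit through the proximal anterior cerebral artery, and resistance won't tell your surgeon which has happened. In freshly euthanized mice like yours, half or more of punctures can be in the proximal carotid. Such injury also occurs during life, but its frequency there isn't established.

Since you want to name the site, first map it in 6–10 of your spare mice, freshly euthanized. Use the same operator, filament and head position as in the experiment.

1. Advance the blunted filament about 2 mm past resistance and leave it there. Be aware that resistance is sometimes absent.
2. Open the skull laterally from the foramen magnum and remove the calvarium.
3. Press gently on the cerebellum to separate the brain from the skull base.
4. Under the microscope, trace the filament from the carotid canal and record where it leaves the vessel.
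5. Cut the filament before removing the brain.

A single exit away from the bifurcation means you should sample the whole segment. If all exits are at the bifurcation, focus your sectioning there while keeping the rest.

For the experimental animals, try the following. It covers the known sites, although how reliably it recovers an intact tear is unknown.

1. Take the artery from the carotid canal onward, including a middle cerebral stump and the proximal anterior cerebral artery.
2. Embed it with the proximal end identified, and section from that end.
3. If you find no complete breach, inspect the stump in the skull base, or try decalcifying bone and artery together.

Confirm the hemorrhage separately by clot inspection, pressure monitoring or CT, none of which depends on locating the wound. In the paper, name a puncture site only for animals in which you saw the exit or found the breach.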